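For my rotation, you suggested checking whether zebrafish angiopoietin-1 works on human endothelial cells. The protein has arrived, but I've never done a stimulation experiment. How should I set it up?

Give serum-starved HUVECs a 15 minute pulse of the zebrafish protein and blot for phospho-AKT (Ser473), with human Ang1 alongside as your positive control. AKT lies downstream of the Ang1 receptor, TIE2, and is the easiest place to see a response.

Reconstitute the protein according to its datasheet and freeze single-use aliquots at minus 80 °C. Seed cells at passage two to five in gelatin-coated six-well plates, about 200,000 per well, and grow for two or three days until confluent. One plate covers buffer alone, human Ang1 at 300 ng/mL, and zebrafish Ang1 at 30, 100, 300 and 1,000 ng/mL.

On the day, rinse and leave the cells for four hours in 1.8 mL basal medium with 0.5% serum and no growth supplements, which lowers background signalling. Make each treatment at ten times its final concentration in the same warm medium, gently add 200 µL, and return the plate to 37 °C. Avoid changing the medium at this point, since that alone can activate AKT.

Have labelled tubes and cold RIPA buffer with fresh protease and phosphatase inhibitors ready beforehand. At 15 minutes, put the plate on ice, rinse with cold PBS and scrape each well into 100 µL. Spin for ten minutes at 4 °C, heat the supernatant in sample buffer and load 15 to 20 µg. Block in 5% BSA, probe for phospho-AKT and total AKT, and compare their ratio with the buffer control. Aim for three independent experiments.

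If the signal rises with dose, confirm the receptor is responsible by TIE2 knockdown or, for a strong response, by immunoprecipitating TIE2 and blotting for phosphotyrosine. If human Ang1 fails too, check the starvation and antibody first. If only the human protein works, try 5, 30 and 60 minutes, and run the zebrafish protein on a non-reducing gel, because Ang1 must form multimers to signal strongly.

Don't call it inactive on human cells from blots alone. A weak ligand may activate only a little TIE2 at cell-cell junctions, which a lysate dilutes toward baseline. If blots stay flat, treat confluent cells on coverslips for one hour with the same controls, fix, and stain for phospho-TIE2 (Tyr992) and total TIE2. You may need TIE2-overexpressing cells for a clear signal. A phospho to total ratio within junctions reproducibly above buffer, and blocked by soluble TIE2, means weak, localised activation.

Bring me the first blot and we'll go through it.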